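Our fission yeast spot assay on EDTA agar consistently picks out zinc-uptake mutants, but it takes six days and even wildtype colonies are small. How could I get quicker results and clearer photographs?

Try less EDTA first, since small wildtype colonies suggest you're using more than you need. Pour plates at a quarter, half and three quarters of the current concentration, alongside your usual dose and a plain control. Spot wildtype and your weakest mutant, and choose the lowest dose that separates them at three to four days.

Use exponentially growing cells, washed and adjusted to OD 0.5, with 3 to 5 µL spots of fivefold dilutions on well-dried plates. Incubate at 32 °C if your strains tolerate it. If you're on EMM, YES is usually faster, though it needs its own EDTA titration. Keep the agar volume and pH consistent, and include a zinc-supplemented EDTA plate to confirm rescue.

For photographs, remove the lid and use matte black backing with low side lighting and fixed exposure. A flatbed scanner with a dark cloth over the plates also works well. Image daily from day two, as the clearest difference often comes before the colonies look fully grown.

If lower EDTA loses the distinction, try EMM made without added zinc, or follow liquid growth with an EDTA titration, which usually gives an answer within 48 hours.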